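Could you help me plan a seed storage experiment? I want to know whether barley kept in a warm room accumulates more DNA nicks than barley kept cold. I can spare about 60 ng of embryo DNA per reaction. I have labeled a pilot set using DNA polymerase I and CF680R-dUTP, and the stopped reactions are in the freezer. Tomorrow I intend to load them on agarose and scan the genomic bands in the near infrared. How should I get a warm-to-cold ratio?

Before loading, spin every reaction through a P30 gel-filtration column and keep the flow-through. CF680R-dUTP suits your small DNA input, but its stocks carry fluorescent impurities that travel with genomic DNA on agarose. Even with free nucleotide far down the lane, both seed lots would read too high, pulling their ratio toward one.

1. Make one control without DNA and another without polymerase, each with the full dose of dye. Run them with and without column treatment. The first reveals comigrating impurities, and the second also detects material sticking to DNA.
2. Confirm that the purified controls are almost blank at the genomic position. If they are not, repeat the cleanup.
3. Measure DNA after the column, since recovery varies, and include dye standards in the gel.
4. Subtract the purified no-polymerase intensity from each sample. Divide by the calibration slope and by the micrograms of DNA in the band.
5. Verify linearity with mixtures of nick-rich and control DNA at fixed total mass.

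Then divide the warm value by the cold value. Report relative labeling, because one nick can receive several dyes.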